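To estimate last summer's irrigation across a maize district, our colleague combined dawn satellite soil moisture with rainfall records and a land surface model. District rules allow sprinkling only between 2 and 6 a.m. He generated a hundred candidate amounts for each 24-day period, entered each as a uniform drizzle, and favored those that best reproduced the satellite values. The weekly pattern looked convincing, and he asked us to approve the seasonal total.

Rerun the candidates with all irrigation confined to the permitted four hours. A model can hold more moisture after concentrated applications than under an equal drizzle, probably because drizzle loses more to evaporation. This affects average wetness as well as the dawn reading. His fit can close that gap only by adding water, and a gap of 0.01 cm³/cm³ can alter the total by a fifth or more. The submitted figure may be around one and a half times the truth, however well the weeks correlate.

In the rerun, he should weight candidates by exp(−Σ(observed − simulated)²/(2σ²)), summing within each period and taking σ as the satellite's error standard deviation. He should then normalize the weights, remove rainfall from the weighted mean input, and resample states before continuing.

Support for this effect is mixed, and its size depends on the model and site. Before approval, we want him to generate artificial observations from a known 2–6 a.m. application, recover the amount under each schedule, and report both seasonal biases.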